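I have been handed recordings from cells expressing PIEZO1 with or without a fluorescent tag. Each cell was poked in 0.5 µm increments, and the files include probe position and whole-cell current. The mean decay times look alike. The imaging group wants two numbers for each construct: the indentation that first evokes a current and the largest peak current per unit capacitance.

Would relaxation under the probe matter here? It would if I were judging inactivation, because fading force probably closes channels and can disguise a defect. But the requested numbers are threshold and peak, both reached before the held phase has had much effect. Poking suits this job.

I will measure threshold from first contact, divide each cell's maximum peak by its capacitance, and compare constructs at matched probe speed. Results vary between laboratories, so I will check in our traces that peaks arrive around the ramp's end, then report both as poke-evoked measurements.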